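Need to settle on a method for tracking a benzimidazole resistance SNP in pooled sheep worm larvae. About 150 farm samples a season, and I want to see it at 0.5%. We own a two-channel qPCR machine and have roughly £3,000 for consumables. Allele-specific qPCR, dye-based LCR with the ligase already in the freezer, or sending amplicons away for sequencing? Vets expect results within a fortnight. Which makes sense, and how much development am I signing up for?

I'd use allele-specific qPCR and allow four to six weeks for development. It fits your machine, your £20 per sample and the fortnight, and 0.5% is achievable, though near the practical limit. LCR would probably take two to three months because background ligation is hard to suppress, and the free ligase saves little.

Design resistant and susceptible reactions in separate wells, with each primer's 3' end on the SNP and a species-specific common primer. Order a few versions with a deliberate mismatch two or three bases from that end, avoiding known polymorphisms. Start with a hot-start, non-proofreading SYBR mix, 200 nM primers and 40 cycles of 95°C for 15 seconds and 60°C for 30 seconds, then optimise annealing. A 0.5% sample runs about 7.6 cycles behind pure resistant DNA, so you want pure susceptible DNA at least 10 cycles behind.

Spend two weeks choosing primers and the rest testing 0, 0.1, 0.5, 1, 5 and 50% mixtures and field extracts. Synthetic fragments make good standards, since susceptible isolates may carry some resistance, but keep them away from your setup bench. Extract at least 1,000 larvae of the target species, which gives about ten resistant alleles at 0.5%, and check for inhibition with a tenfold dilution.

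Budget roughly £600 for development and £1,500 for extractions and triplicate reactions. Put the remainder towards repeats and sequencing about 20 samples as a cross-check.

Deep amplicon sequencing becomes the better choice if you need several species or codons 167, 198 and 200 of isotype-1 beta-tubulin together. It is also my fallback if no primer discriminates well enough by week three. However, it is only cheap in batches, so samples trickling in could miss your deadline.

Before ordering, confirm which species and SNP dominate locally. A Teladorsagia codon 200 assay says nothing about Haemonchus or the other codons, and your reports should make that clear to the vets.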